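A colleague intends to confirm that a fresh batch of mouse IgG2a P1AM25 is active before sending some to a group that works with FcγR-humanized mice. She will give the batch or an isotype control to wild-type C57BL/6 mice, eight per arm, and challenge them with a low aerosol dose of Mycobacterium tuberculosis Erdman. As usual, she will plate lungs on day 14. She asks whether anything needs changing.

The plan is sound. The point worth examining is whether the harvest date suits the animals being infected. It would be in question if she were carrying it over to FcγR-humanized mice, whose untreated lung burdens trail those of wild-type mice at two weeks and recover the difference by four. Lower control counts can make protection harder to see, so work in that strain is ordinarily read at about day 21 unless local counts support an earlier day.

Every mouse in her experiment is a wild-type C57BL/6, however, and the antibody is a mouse IgG2a. Protection by this antibody is measurable at two weeks in that host. The recipients' choice of mice affects their own scheduling and has no bearing on her batch check. An extra week would add containment housing costs and take the assay away from its usual conditions.

She should randomize the animals, expose both arms together, and compare log-transformed lung counts in the normal way. I recommend approving the plan with its day 14 harvest.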